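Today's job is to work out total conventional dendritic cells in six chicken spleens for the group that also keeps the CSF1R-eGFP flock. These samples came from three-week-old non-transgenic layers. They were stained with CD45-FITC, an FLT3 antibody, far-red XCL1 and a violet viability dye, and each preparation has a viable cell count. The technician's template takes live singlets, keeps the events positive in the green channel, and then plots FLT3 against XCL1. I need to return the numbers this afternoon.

Green signal in a spleen file can come from a transgene inside the cell or from a stain on its surface. In CSF1R-eGFP birds it comes from the transgene, which is dim or undetectable in around a fifth of splenic cDCs despite their normal surface CSF1R. Requiring green in those birds would shrink the total.

These layers have no transgene. Their green signal is FITC on the CD45 antibody, so the technician's gate is an ordinary leukocyte gate, and cDCs belong inside it. I can run the template as it stands.

I will make my routine checks that the scatter gate is broad and that dead cells, which take up XCL1 nonspecifically, are excluded. Among CD45-positive cells, I will count the distinct FLT3-high cluster that binds XCL1, leaving out the weaker FLT3 staining. Almost all the FLT3-high events should be XCL1-positive.

Dividing that count by live singlet events and multiplying by the viable cells recovered gives each spleen's total. I will send those numbers without adjustment.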